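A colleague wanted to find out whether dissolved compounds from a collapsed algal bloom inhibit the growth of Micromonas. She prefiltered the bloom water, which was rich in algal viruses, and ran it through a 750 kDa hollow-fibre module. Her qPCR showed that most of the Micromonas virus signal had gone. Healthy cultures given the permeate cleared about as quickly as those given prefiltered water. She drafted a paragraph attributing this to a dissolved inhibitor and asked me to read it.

The permeate still contains viral DNA and kills as quickly as the feed, which is just what leaked virus could do. When the starting dose is far above what a culture can withstand, removing most of it barely changes the outcome.

Nor does the membrane's nominal rating exclude particles. A 750 kDa fibre can transmit about 5% of oyster herpesvirus, a mere 1.3-log reduction, with little loss of lethality in injected oysters. Moving to 500 kDa is advised for that virus, on slender evidence. An algal virus needs separate calibration.

She should filter 10 ml successively at 750, 500 and 300 kDa, concentrating tenfold per stage, and top each fraction back up with virus-free seawater. She should then calculate genomes added per flask and count SYBR Gold-stained particles on 0.02 µm filters, bearing in mind that phages also stain.

The deciding test is to expose fresh algae to each permeate, with feed and seawater controls. Lysis that persists through serial transfers indicates infection. Only permeate without it is suitable for studying an inhibitor.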